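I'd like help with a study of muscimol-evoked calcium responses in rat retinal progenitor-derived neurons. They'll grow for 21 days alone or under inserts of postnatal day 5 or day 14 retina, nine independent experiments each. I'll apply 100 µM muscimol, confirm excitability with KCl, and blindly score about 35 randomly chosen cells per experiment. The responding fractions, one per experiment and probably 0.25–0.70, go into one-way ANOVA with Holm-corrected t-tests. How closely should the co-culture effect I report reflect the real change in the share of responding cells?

Let's start with what ANOVA was built for: independent, continuous measurements, such as plot yields, with roughly normal errors and similar variances. We have fractions, which are bounded and whose variance depends on their mean, so we should check whether they behave similarly enough.

With 35 cells, the binomial standard deviation is about 0.073 at a fraction of 0.25, 0.085 at 0.50 and 0.077 at 0.70. Those are nearly equal. We also expect about 9 to 25 responders per experiment, comfortably away from either boundary. Trouble would require fractions near zero or one, or very unequal spreads and group sizes. With nine experiments per group in this range, the approximation is good.

Next, cells in one culture share conditions, so could we be overstating our information? We would be if we treated 315 cells as independent, but we use one fraction per experiment. Variation between cultures therefore enters the error term as it should. Random selection and blind scoring also leave little reason to expect a systematic counting error.

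Now we can put a size on the noise. Cell sampling alone gives a standard error of about 0.04 for a difference between group means. If we assume, roughly, another 0.10 of standard deviation between experiments, that becomes about 0.06.

So we should expect the reported difference to be an essentially unbiased estimate of the real change in the share of responding cells, with a 95% interval of roughly ±8 to ±13 percentage points, wider if cultures vary more. A 30-point change should be clear, while a 10-point change could easily be missed. Holm correction changes the p-values without shrinking the estimates. We can keep the analysis as planned and report each difference in percentage points with its confidence interval.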